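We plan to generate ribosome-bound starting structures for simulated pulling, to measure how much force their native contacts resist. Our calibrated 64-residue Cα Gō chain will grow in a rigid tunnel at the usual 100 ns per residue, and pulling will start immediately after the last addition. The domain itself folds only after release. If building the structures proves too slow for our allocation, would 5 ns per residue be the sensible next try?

The familiar objection is that the domain would have too little time to fold, but yours doesn't fold while attached anyway.

What concerns me is taking a snapshot straight after rapidly filling a tight space. Contents need time to spread out, and without it they can be caught in an unusually dense state. Your earlier residues must diffuse down the tunnel as new ones enter, and you would give them a twentieth as long. Even a tenfold speedup from a sound setting can create extra native contacts, seemingly through crowding. You could end up pulling on those and reporting their resistance as a property of the nascent protein.

Any shortcut must still leave time for transport along the tunnel, however late the protein folds. Time a few escapes after release, and distrust intervals far shorter than that. Then compare any candidate with an interval ten times longer, so 5 ns against 50 ns, using about 30 independent trajectories each. Require the mean fraction of native contacts to agree within uncertainty at every length, particularly the last. If the quicker setting reads high, slow down and test again. Save your allocation by pulling fewer structures, all grown at the shortest interval that passes.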